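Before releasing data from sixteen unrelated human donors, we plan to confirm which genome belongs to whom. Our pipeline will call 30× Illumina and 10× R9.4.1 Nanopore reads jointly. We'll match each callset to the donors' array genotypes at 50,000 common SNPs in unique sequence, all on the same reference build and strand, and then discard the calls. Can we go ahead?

Strand flips are the familiar nuisance in array matching, but your data will share an orientation.

You are mixing sparse, noisy evidence into evidence that would suffice alone, which can spoil correct answers. At these depths Nanopore can roughly triple small-variant error, especially by confusing indels in repeats. Results vary by lab, so check against a truth sample if you ever use this pipeline for variant discovery.

To change an identity match, though, errors would have to rival the differences between people. Unrelated donors differ at many thousands of your SNPs, far more than joint calling would disturb. Run the pipeline as planned and assign each genome by its array concordance.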